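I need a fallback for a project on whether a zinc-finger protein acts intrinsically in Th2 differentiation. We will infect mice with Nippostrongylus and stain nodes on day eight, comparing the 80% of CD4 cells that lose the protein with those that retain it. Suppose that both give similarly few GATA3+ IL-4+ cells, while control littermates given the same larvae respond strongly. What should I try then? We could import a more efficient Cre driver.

A poor batch of larvae would be the obvious suspect, but the littermates' strong response would clear it.

What stands out is that you would have altered most members of a group that drives its own maturation. Each cell needs both working machinery and a cue from its peers. Once the cue becomes scarce, having the machinery may make little visible difference.

For Th2 cells that cue is IL-4, and a shortage of it is the probable, though unproven, reason why escapers can fail along with deleted cells. Your comparison would lean toward "no intrinsic role" whether or not one exists. A stronger Cre would leave even fewer competent cells, and so would cost months without separating the explanations.

Treat the tie as inconclusive, and add competent cells by making mixed bone marrow chimeras. The expected gene-sufficient fraction is 1 − md, where m is the mutant share of the marrow and d is deletion efficiency. With your driver, an equal mixture gives 60%. Transfer CD45.2 mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 hosts, and wait a minimum of eight weeks before infection. Check the control donor's response against control-only chimeras. If it remains weak, try one quarter mutant marrow, which gives 80%. Then run a paired comparison of protein-negative mutant cells and control donor cells. A deficit that persists beside responding controls is intrinsic.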